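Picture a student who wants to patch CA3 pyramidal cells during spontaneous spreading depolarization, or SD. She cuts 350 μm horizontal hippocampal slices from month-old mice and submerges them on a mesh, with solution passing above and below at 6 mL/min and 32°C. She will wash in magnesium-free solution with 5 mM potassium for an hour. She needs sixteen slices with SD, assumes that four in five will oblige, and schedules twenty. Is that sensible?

These events arise because removing magnesium unblocks NMDA receptors, while the potassium nudges neurons toward firing. The network begins to burst, and sometimes the bursting tips over into a massive depolarization that creeps across the slice.

How often it tips depends mainly on the animal and the chamber. Had she submerged rat slices, even young ones, she would get mostly seizure-like events and hardly any SD. Had she laid mouse slices on glass, with flow only on top, she could expect SD in about one in five.

But look at what she has. Her slices come from mice, and solution passes both faces. That is the very preparation in which four in five is reasonable, so ordinary arithmetic holds. Sixteen divided by 0.8 is twenty, and she should go ahead, with a few spares for bad luck and lost seals.

She should stay in CA3, where SD usually begins, and wait out the hour, since the first event often takes over half of it. As yields vary between laboratories, she can update her schedule after the first few animals.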